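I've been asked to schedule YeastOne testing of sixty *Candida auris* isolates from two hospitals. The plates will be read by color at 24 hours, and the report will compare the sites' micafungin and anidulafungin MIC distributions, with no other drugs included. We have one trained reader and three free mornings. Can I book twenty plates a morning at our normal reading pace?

The timetable depends on whether a glance at an indicator is enough. An indicator of metabolism can overstate growth, because inhibited cells may keep it turning over. I know that wild-type *C. auris* can make a whole caspofungin row pink this way, mimicking resistance. Those rows need slower inspection for a 50% drop in growth.

But caspofungin isn't in this report. For my two drugs, color is the appropriate endpoint, and switching to growth would actually make more resistant isolates look susceptible. Extra time at the mirror would buy me nothing.

I'll book twenty plates for each morning, inoculated 24 hours earlier. The reader will check the growth control as always, and record the first purple or blue well in the micafungin and anidulafungin rows.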